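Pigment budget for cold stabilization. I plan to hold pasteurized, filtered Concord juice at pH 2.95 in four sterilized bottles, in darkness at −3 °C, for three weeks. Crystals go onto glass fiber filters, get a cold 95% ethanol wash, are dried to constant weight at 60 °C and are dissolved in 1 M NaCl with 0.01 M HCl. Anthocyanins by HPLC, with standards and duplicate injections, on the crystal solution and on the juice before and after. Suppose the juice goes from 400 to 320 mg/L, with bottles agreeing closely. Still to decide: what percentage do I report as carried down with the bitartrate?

Report about 20% of the starting anthocyanin, calculated as (400 − 320)/400, or 80 mg per liter of juice. State that it was measured by difference, and give the spread across the four bottles.

The attribution depends on whether much pigment could disappear by another route. Anthocyanins do degrade and polymerize in stored juice, but these reactions are slow at pH 2.95 and −3 °C in darkness. Over three weeks I would roughly expect a few percent at most, well short of 20%. Pasteurization and sterile bottles leave little scope for enzymes or microbes, and filtering has removed pulp that could settle with pigment attached. The bitartrate precipitate is the only substantial sink left. The crystals amount to a few grams per liter, so their removal barely changes the juice volume.

The crystal solution provides the direct check. Multiply its anthocyanin concentration by its volume, scale to the whole crystal crop, and divide by the starting anthocyanin mass in that bottle. Full recovery would be 80 mg per liter of juice. It may come in lower, because the ethanol wash can remove surface pigment and drying can destroy some, so list it separately as pigment retained in washed, dried crystals.

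The budget entry will read: "About 80% of the anthocyanin remained in the juice, and about 20%, by difference, was carried down with the bitartrate."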